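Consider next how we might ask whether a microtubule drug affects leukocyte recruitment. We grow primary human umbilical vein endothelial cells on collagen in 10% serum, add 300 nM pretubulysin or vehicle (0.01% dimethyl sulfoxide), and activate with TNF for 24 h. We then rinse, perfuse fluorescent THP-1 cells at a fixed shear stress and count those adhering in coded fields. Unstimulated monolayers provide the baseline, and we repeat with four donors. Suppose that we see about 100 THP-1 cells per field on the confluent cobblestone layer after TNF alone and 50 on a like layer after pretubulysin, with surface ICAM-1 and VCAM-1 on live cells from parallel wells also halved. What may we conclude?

Let's imagine that we called this reduced endothelial activation and later proved wrong. Where could the mistake have hidden?

The first candidate is toxicity, which neither vehicle nor unstimulated wells would reveal. A day with a potent microtubule drug could kill or detach cells, leaving less surface for THP-1 cells to bind. To halve adhesion that way, though, we'd need to lose or disable a large part of the monolayer. We see comparable confluent cobblestone layers, and ICAM-1 and VCAM-1 are halved on living cells. Contact-inhibited cells also divide little, which limits mitotic arrest and death. Some sublethal stress is possible, but cell loss is a poor explanation.

The second candidate is drug carried into the flow assay, where it might act on the THP-1 cells themselves. After rinsing, they would meet only traces, briefly and in flowing medium. Those traces would have to halve binding within minutes, and they still couldn't explain the lower adhesion molecule levels in the parallel wells. That route is unlikely too.

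We may therefore conclude that 300 nM pretubulysin acts on the endothelium to roughly halve THP-1 adhesion under flow after TNF stimulation, with the exact reduction in the TNF-induced component calculated after subtracting the unstimulated baseline. Lower surface ICAM-1 and VCAM-1 are the likely explanation. We haven't yet shown whether the drug reduces their transcription, translation or delivery to the surface, or whether it limits recruitment in an animal.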